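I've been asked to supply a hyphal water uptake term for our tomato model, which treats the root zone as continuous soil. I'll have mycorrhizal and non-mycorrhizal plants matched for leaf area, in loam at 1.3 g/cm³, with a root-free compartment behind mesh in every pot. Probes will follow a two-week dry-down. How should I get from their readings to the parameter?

Bigger mycorrhizal plants would normally be my first concern, but the matching covers that. What bothers me is that I'd be measuring in a divided system and applying the number to a continuous one. Any resistance added by the division lowers the baseline, and whatever relieves that resistance looks like a new source of supply.

My division is the mesh. Loam can lose hydraulic contact with it during drying, probably because the soil shrinks back, and hyphae appear to carry water over the break. The model already lets water flow freely through soil towards roots. If I added mycorrhizal minus control as a fungal term, I could count that flow twice and make the simulated crop too drought tolerant.

So I need to treat the mesh as a possible partial air gap, however firmly I pack it, and establish two baselines. I'll prepare replicate fungus-free cores, 5 cm tall at 1.3 g/cm³, half with mesh across the middle. After saturation they'll evaporate from the top, with twice-daily weighing and tensiometers 1.25 cm either side of mid-height.

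The pots need readings on both sides of the mesh. Outside moisture, converted to potential, will stand for the upper tensiometer. The corresponding lower readings will give me expected compartment moisture with and without mesh, and I'll flag anything beyond the tensiometers' range. Once the controls agree with the mesh baseline, I'll fit the term only to depletion beyond the no-mesh baseline, accepting that it may be indistinguishable from zero.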